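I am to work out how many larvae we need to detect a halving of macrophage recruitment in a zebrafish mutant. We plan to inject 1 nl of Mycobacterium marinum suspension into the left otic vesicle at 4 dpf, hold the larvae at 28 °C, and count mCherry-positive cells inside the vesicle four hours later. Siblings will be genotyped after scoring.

Scorer bias needn't concern me, since nobody will know the genotypes while counting. But my calculation would rest on a count that stops at an anatomical border. Such counts miss any responders that halt just short of it, and replication cannot recover what was never recorded.

My border is the vesicle wall, and at 4 dpf macrophages tend to collect outside it. Wild types could score nearly as low as a defective mutant, so even a large experiment might suggest that the gene doesn't matter.

The measurement has to be settled first. An interior count works at 3 dpf, so I'll propose injecting a day earlier. If we must keep 4 dpf, I'll count the vesicle and a surrounding band separately and use their sum. The band will end where macrophage densities in infected and mock-injected wild types meet in a pilot. With that width fixed, I'll subtract the mean mock count from the mean infected count, and calculate the larvae needed from that net response and the scatter in both groups.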